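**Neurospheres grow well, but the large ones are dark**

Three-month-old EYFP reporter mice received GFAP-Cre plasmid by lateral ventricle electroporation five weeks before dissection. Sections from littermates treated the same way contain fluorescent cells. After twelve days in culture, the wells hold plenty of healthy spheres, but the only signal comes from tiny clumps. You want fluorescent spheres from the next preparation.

Switch to tamoxifen induction in GFAP-CreERT2 reporter mice, allowing for extra labeling of deeper astrocytes. Your plasmid mostly entered ependymal-layer cells and bypassed those that found spheres. Although the recipients generate occasional neurons in the animal, their clumps stop at 5-10 cells and later vanish. Longer feeding, FGF2 and LIF will not rescue them, and a brighter reporter or an eight-week chase is unlikely to help. Other electroporation settings remain largely untested, so try any variation beside a tamoxifen control, and accept only full-sized fluorescent spheres that regrow after passaging.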